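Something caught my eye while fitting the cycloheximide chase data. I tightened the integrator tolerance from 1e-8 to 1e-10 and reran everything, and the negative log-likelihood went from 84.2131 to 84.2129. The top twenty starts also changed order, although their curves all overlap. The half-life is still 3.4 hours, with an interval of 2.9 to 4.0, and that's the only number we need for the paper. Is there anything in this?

No, your fit is fine, and the rerun is good evidence that the half-life is numerically stable.

Changing the tolerance slightly changes the computed curves, so the last digits of the likelihood are expected to move. Yours moved by 0.0002, whereas a 95% profile likelihood interval is set by a rise of 1.92 in the negative log-likelihood, nearly ten thousand times as much.

The reshuffling is just as ordinary. Starts that reach essentially the same fit are ranked by tiny differences in integration error and where the optimizer stopped, so their order means nothing. Having twenty land on overlapping curves is what you want from a multistart fit.

Report the half-life as 3.4 hours with its interval of 2.9 to 4.0, and use the 1e-10 run since you already have it. In the methods, give the solver, number of starts, and the interval's level and method. You could add, "Tightening the integration tolerance from 1e-8 to 1e-10 left the half-life and its interval unchanged at the reported precision." You don't need any more runs before writing it up.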